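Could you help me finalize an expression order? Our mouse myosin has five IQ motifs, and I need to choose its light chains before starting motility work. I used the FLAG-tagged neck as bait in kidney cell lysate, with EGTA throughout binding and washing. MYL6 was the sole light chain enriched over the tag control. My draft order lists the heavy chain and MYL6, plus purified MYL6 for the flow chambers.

Surviving a wash requires slow dissociation, which a working light chain need not have. Calmodulin could fill most of those five sites in EGTA without appearing in your data.

Add calmodulin to the order, both for coexpression and as protein for purification buffers. Repeat the capture side by side in 1 mM EGTA and 1 mM calcium. Regardless of that outcome, measure calcium-free gliding across 0–10 µM calmodulin, across a MYL6 series, and with both. Extra MYL6 may compete and reduce speed. If it blunts a calmodulin rescue, supplement the chambers with saturating calmodulin alone.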